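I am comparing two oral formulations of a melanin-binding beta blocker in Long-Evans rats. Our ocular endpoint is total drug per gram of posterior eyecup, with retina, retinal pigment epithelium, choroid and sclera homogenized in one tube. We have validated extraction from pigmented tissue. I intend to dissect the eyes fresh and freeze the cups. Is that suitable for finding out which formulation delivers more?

Yes, fresh dissection suits your endpoint. Brief formalin fixation helps when retina is assayed alone, because stray drug-rich pigment inflates its concentration. Your layers all enter one tube, so transfer between them cannot change the total.

Cut around the limbus, remove the cornea, lens, vitreous and all of the iris-ciliary body, then blot, weigh and freeze the cup. Use your validated extraction and compare formulations at matched times, treating each rat as one replicate. Label the result as total posterior eyecup concentration.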